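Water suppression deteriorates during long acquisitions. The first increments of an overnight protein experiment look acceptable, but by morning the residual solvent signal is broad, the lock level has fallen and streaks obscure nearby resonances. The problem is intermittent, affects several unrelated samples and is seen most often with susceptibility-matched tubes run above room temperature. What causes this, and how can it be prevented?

The likeliest cause is a bubble forming under the plunger as dissolved gas leaves the warming sample. It spoils the shims, lowering the lock and broadening the water. Inspect the tube immediately after a failed run.

- If there is a bubble, degas future samples under gentle vacuum for 5 to 10 minutes. Warm them to the run temperature for 30 minutes, tap out bubbles, then seat the plunger.
- If the plunger has slipped or liquid has evaporated, secure and seal it with Parafilm.
- If the tube looks unchanged and reshimming restores the signal, suspect shim drift. Equilibrate longer and enable automatic shimming during acquisition.

Record long experiments in blocks so that early data survive. If bubbles persist, use a standard tube with 550 µL.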